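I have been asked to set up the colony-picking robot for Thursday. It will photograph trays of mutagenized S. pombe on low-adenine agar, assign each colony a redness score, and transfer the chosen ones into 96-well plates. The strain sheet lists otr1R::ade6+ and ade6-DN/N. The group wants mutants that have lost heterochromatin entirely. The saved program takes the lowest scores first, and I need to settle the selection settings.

That program would suit ade6-m210, where clr4∆ is almost white. With our allele, clr4∆ should be pink, so I could fill the wells with chaperone, transcription or pigment-defective colonies and miss complete loss.

I need both a lower and an upper redness limit. I will grow the parent and an ade6-DN/N clr4∆ reporter control on the same trays, then pick within the range of the clr4∆ scores. Other labs' findings are mixed, so I will first check that our control really is pink. The picks will still need H3K9me2 ChIP.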